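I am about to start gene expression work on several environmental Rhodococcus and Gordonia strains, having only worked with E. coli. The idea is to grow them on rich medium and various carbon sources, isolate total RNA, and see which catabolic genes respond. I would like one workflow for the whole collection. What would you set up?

Build it around lysozyme and the RNA Solo silica kit. For every 10 mg or so of wet biomass, use 100 µL of enzyme at 40 mg/mL, leave it for an hour at 37 °C, and then follow the kit instructions. You will see 23S and 16S bands from nearly all preparations.

The usual answers to tough cells serve you poorly here. Expect to lose most samples with 1–3 mm steel beads, even using that kit. TRIzol LS after lysozyme also fails in at least one strain.

LB and n-alkane cultures extract reliably, and most need no detergent. For anything grown on frying oil, rinse the pellet with 500 µL of 0.1% Tween 80 followed by 500 µL of 0.5% NaCl, then clear the lysis mixture with successive 10 µL additions of 10% SDS.

Check each extract, as 23S:16S is usually around 1.5 but occasionally drops below 1, hinting at degradation. Use DNase and no-RT controls.

Make this your standard workflow, and try each unfamiliar substrate on three independent cultures before adding it.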